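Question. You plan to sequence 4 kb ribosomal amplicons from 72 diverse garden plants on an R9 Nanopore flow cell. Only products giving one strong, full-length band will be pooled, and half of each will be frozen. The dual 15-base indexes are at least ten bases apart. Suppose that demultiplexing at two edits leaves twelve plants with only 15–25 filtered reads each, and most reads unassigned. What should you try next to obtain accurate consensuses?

Model answer. Failed amplification is the obvious worry, but every pooled product will have given a strong band.

The unassigned pile invites a different response, which is to enlarge small samples by lowering the standard for admission. The observations gained that way are those whose origin is least certain. More data help when they are noisy copies of the same thing, but can do harm when some are copies of something else.

Here the lower standard would be four edits, which looks defensible because tags ten apart should correct four errors. However, that arithmetic assumes a correctly located tag with no more than four errors, and a spacing that holds when indels are counted. Noisy reads offer no such assurance. The twelve plants might pass the depth requirement while acquiring their neighbours' reads and yielding worse sequences.

Neither the second index nor consensus calling makes this shortcut safe. Moving from two edits to four can nearly triple the reads while raising mean error from around 0.2% to 2%, probably through mixed taxa, although the evidence is narrow. Three edits costs little accuracy, so try that for the twelve plants, still requiring both indexes, and cluster their reads to check for mixtures. For any still below 30 reads, resequence the frozen product, aiming for 100 or more after filtering. Size that run by repeatedly subsampling a few well-covered plants and finding the depth at which agreement with independent references stops improving.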